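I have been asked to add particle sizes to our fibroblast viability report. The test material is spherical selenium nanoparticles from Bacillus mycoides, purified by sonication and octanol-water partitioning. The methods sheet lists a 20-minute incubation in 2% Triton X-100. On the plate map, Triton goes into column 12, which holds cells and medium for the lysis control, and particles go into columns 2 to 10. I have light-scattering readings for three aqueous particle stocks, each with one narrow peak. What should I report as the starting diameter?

The Triton is in column 12, and column 12 contains no particles. That settles the question the methods sheet raised for me.

Had the particles been washed in it, I would be wary. Although 2% Triton takes off less of their lipid-rich natural cap than boiling 10% SDS, it can leave them more aggregated. SDS offers no guarantee either, since diameter may hold steady or climb as cap is lost, even within one strain, for unknown reasons. Findings vary between laboratories, so anyone using either wash should check cap composition and aggregation separately against untreated particles.

Here the detergent only lyses control cells. The stocks never met it, and I can use their readings in the ordinary way.

I will average the repeat readings within each stock, then report the mean hydrodynamic diameter and standard deviation across the three stocks, with polydispersity alongside. I will label this as the starting size in water, because size in culture medium may differ. The Triton step calls for no further particle measurements.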